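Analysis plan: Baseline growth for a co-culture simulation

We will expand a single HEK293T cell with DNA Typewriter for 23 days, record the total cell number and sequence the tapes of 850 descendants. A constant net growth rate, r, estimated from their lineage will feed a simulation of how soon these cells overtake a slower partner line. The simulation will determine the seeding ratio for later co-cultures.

Tapes gain insertions in order and pass them to daughter cells, so branching times must be inferred from shared edits. In this system, SciPhy dates imposed on a fixed UPGMA topology more than double r, which would predict takeover much too soon. We will therefore infer topology and times jointly, with a 23-day origin. The sampling fraction will be estimated, as its counted value depresses r. Our low-cost fallback is a birth-death-sampling fit to UPGMA branches multiplied by 23/root height. The rate will enter the simulation once exp(23r) is consistent with the recorded total.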